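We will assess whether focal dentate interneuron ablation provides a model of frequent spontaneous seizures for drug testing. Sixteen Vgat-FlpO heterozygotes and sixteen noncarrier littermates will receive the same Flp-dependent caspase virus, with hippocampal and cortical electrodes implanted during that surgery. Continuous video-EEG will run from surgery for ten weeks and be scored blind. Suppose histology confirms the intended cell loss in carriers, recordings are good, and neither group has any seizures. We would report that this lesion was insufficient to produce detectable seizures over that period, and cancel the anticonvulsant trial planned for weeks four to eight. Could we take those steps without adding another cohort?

Do the groups differ in anything besides the lesion? Carriers have a modified Vgat allele, which could affect inhibition on its own. That would matter if only carriers had seizures. Here nobody does, so there is no excess to explain. Could the allele instead be protective? I see little reason to think so, and it would be part of the proposed drug testing model anyway.

Are the littermates a fair baseline? They receive the same virus, surgery and electrodes. Injury or Flp-independent caspase expression could affect them, but neither would hide seizures in carriers. Histology also rules out a failed lesion.

Could seizures have come and gone unseen? That is my main concern with interneuron ablation, because the circuit may compensate after a brief unstable period. A recovery gap before recording could miss it. But these electrodes go in with the virus, and recording starts at surgery. The period of cell death is covered. Continuous recording also catches clusters, and hippocampal electrodes make missed focal seizures much less likely.

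What about rare or very late seizures? With none in sixteen carriers, the upper 95 percent confidence limit is roughly one animal in six. So I cannot exclude a susceptible minority, or onset after ten weeks. Would either rescue the trial? No. It needs frequent seizures in most animals during weeks four to eight, and that window was observed directly. A larger lesion might behave differently, but the proposed claim concerns only this one.

Yes, I am confident you could take both steps without another cohort. Report that this lesion was insufficient to produce detectable seizures over ten weeks, and cancel the anticonvulsant trial.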